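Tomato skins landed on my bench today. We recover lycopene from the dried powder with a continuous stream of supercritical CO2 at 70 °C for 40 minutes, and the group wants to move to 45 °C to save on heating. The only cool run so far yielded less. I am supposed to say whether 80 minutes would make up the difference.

I can't assume cooling merely slows things, since it may lower the plateau too. I'll collect fractions for 80 minutes at both temperatures and fit cumulative yield per gram to Y = A × (1 − exp(−kF)), with F as solvent per gram and separate A and k for each. The cool curve decides the matter. If it is flat by 40 minutes, doubling adds roughly a tenth. If it keeps rising, it could nearly catch up, and its late fractions give the gain. Findings vary between labs, so our skins need their own check.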